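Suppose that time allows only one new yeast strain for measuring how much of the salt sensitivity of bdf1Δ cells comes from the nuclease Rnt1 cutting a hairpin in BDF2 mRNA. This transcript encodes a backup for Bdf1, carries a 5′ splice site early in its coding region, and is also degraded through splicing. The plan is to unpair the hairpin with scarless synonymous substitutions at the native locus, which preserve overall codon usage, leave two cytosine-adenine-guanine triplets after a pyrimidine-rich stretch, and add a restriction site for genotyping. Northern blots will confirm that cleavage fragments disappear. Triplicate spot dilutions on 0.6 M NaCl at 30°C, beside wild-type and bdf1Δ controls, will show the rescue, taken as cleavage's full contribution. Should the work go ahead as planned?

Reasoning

Colony growth on salt will reflect how much Bdf2 the edited strain makes. For the rescue to equal cleavage's full contribution, the substitutions must remove cleavage while leaving the transcript's other fates alone. Do they?

The protein sequence is unchanged, and preserved codon usage makes a large translation effect unlikely. Scarless editing retains the native promoter and untranslated regions. The restriction site has no meaning to yeast beyond the bases it changes. Might Rnt1 still cut? It needs a paired stem, so unpairing should stop it, and the Northern blots address that.

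What else could read the new bases? A pyrimidine-rich stretch followed by cytosine-adenine-guanine resembles a 3′ splice site, and the design leaves two such triplets. In most yeast coding regions that would be harmless, because there is no donor to pair with. BDF2, however, has a working 5′ splice site early in its coding region and already recruits the spliceosome. Unpairing the hairpin could also expose these acceptors. Their use would require a suitable upstream branch point, which I cannot establish from this description, but if one is available, more transcript could be spliced into products that are degraded or cannot encode functional Bdf2.

Would the planned controls notice? Cleavage fragments would disappear whether the RNA was protected or diverted into splicing. Wild-type and bdf1Δ spots would behave normally, and triplicates would faithfully repeat the bias. Weak rescue would then suggest that Rnt1 matters little, when one route of loss had replaced another. With only one strain, no independent allele would reveal the mistake.

I would revise the design before building it. New splicing is a plausible risk rather than a certainty, but it is cheap to avoid. Choose synonymous changes that unpair the hairpin without leaving acceptor-like motifs, then compare spliced and intact BDF2 RNA with the bdf1Δ parent under salt, using RT-PCR spanning the donor and edited region, before interpreting the rescue.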